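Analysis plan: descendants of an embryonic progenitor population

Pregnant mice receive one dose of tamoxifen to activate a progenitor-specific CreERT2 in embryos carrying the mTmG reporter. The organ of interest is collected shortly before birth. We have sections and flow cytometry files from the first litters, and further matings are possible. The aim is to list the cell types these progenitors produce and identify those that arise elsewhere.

A descendant is labeled only if its ancestor recombined the reporter during the pulse, and reporters at the same Rosa26 locus can differ more than tenfold in how often this happens. Brightness does not predict it. With Wnt2-CreERT2, the dimmer R26R-EYFP labels far more cells than mTmG. Our current material could therefore show some fates vividly and miss another, so we will compare reporters before excluding any lineage.

1. We will cross driver heterozygotes to EYFP/mTmG mice, giving littermates with either reporter and the same tamoxifen exposure.
2. For each driver-positive embryo, we will divide labeled cells by live cells using flow cytometry. Within each of several litters, we will divide the mean EYFP fraction by the mean mTmG GFP fraction. We will report every ratio, since litters vary widely.
3. If feasible, we will confirm the ranking in embryos carrying both alleles, separating GFP from YFP by spectral cytometry or dedicated filters.
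4. We will amplify signal in sections with anti-GFP, using single-reporter tissue because the antibody recognizes both proteins. Thick confocal sections will be searched for sparse clusters.
5. For each reporter, we will calculate composition as labeled cells bearing a cell-type marker divided by all labeled cells. The catalog will rest on the more efficient reporter.
6. Any new fate will require independent markers, a check of driver expression at induction, and tamoxifen-free controls to exclude leak.

Until then, an empty compartment will be reported as "not detected, although limited recombination means a contribution cannot be excluded." Even with the better reporter, a compartment's labeled fraction is a lower bound, and other sources remain possible.

Evidence for the ranking is limited to one driver and regimen, and its mechanism is unknown. We will not assume it holds for ours or use ratios as correction factors.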